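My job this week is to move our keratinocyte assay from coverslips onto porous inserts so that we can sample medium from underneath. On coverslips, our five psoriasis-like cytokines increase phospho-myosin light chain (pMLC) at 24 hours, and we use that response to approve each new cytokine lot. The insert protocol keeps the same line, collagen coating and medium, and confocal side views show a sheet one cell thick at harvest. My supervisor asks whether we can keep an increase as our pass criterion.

Inserts make me pause because they are also used to grow stratified epidermis. In that tissue, these cytokines can lower pMLC within a day, perhaps because the upper layers depend on junctions and differentiation that inflammation impairs. Demanding an increase there could make me reject a perfectly active lot.

Our side views settle that concern. These cultures are one cell thick, with the cells attached to the same coating as before. I am transferring an assay between monolayers, and the increase holds in monolayers over a broad range of stiffness. I will keep the criterion and do an ordinary assay transfer.

First, I will seed coverslips and inserts from one suspension and bring them to similar confluence. Each format will get vehicle or an already approved lot, with every cytokine at 10 ng/mL.

Second, I will fix them at 24 hours and stain them together with our usual pMLC antibody. I will include an insert without primary antibody, because the membrane may contribute fluorescence.

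Third, I will choose fields using the nuclear channel and keep acquisition settings constant between each treated sample and its control, avoiding saturation.

Fourth, I will subtract the appropriate background from mean cell intensity and divide treated by vehicle within each format. I expect both ratios to exceed one, although their sizes may differ.

Fifth, I will repeat this with independently prepared cultures, averaging fields within each culture. The spread of the insert ratios will set our numerical acceptance range.

Finally, I will run each new lot beside the approved one. If a lot fails to raise pMLC, I will check IL-8 induction and the staining controls, and treat it as a possible potency problem in the usual way.

I can tell my supervisor that an increase remains the right pass criterion.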